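A hasty observer of HeLa cells stained with SiR-actin might record their membrane bulges as natural behaviour, especially if division runs on time. But the stain itself can cause bulging, probably by gripping and stabilising actin filaments. Any probe that holds on to a working component may change the work, and comparing labelled samples with each other won't reveal it.

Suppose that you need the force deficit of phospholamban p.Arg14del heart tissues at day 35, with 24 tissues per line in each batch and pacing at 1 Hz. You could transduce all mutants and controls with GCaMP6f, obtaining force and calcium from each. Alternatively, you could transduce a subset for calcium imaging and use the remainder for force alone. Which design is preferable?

The first design leaves nothing unlabelled. GCaMP6f holds calcium as the stain holds actin, and force, like cell shape, depends on what is held. Here, however, the probe can do good, so inspecting for damage won't catch it. Controls weaken slightly while mutants strengthen, probably because buffering relieves calcium-driven stress. A deficit near 50% can shrink to about 20%, although other patient backgrounds may differ.

Use the second design, because sustained sensor expression can partly treat the condition you are measuring.

1. Allocate eight tissues per line to each of three arms: untransduced, empty vector and sensor. Match vector doses.
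2. Measure force at equal age, pacing and external calcium, over independent batches.
3. Calculate R, mean mutant force divided by mean control force, for each arm.
4. Divide the sensor R by the empty-vector R. A value reliably above one indicates masking.
5. Report 1 − R from untransduced tissues as the deficit.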